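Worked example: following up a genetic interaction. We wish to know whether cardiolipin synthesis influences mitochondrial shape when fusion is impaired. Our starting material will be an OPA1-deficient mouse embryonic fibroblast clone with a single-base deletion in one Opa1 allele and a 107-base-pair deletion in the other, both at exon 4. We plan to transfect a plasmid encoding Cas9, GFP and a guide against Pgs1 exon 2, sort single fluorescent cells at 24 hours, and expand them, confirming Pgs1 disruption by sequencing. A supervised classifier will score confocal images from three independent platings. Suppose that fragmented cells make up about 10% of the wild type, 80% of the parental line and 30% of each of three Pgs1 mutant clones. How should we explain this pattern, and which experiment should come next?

Loss of PGS1 partly suppresses the fragmentation caused by OPA1 deficiency, and the next experiment is to restore guide-resistant Pgs1 in the double mutants. Fragmentation should climb from 30% back towards 80%, while empty-vector controls stay unchanged.

Three clones agreeing makes a chance clonal difference unlikely, but they share one guide, so complementation is what ties the effect to Pgs1. Mitochondrial shape reflects the balance of fusion and fission. PGS1 makes a cardiolipin precursor, and cardiolipin supports DRP1 activity, so slower fission is a plausible explanation. Longer mitochondria do not by themselves mean that fusion has recovered. Once complementation succeeds, measuring cardiolipin and imaging fission and fusion live will test that mechanism.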